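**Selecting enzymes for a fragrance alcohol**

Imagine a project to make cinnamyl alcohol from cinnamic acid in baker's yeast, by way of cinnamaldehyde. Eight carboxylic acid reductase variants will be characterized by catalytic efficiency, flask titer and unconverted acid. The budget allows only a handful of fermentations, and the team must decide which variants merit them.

The natural choice is the fastest enzyme that leaves the least acid, but neither property reliably identifies the best fermenter strain. In Corynebacterium glutamicum producing 1,5-pentanediol, the M296E form of MAP1040 has about one tenth the efficiency of its parent and converts acid incompletely in flasks. In batch fermentation it consumes all the acid and exceeds the parent's titer by around half. Whether yeast making cinnamyl alcohol shares this reversal is something to check before building many strains.

Select one variant with low kcat/Km whose flask titer lies within the replicate spread of wild type, overlooking any remaining acid. Ferment it in duplicate batches beside wild type and wild type driven by a weaker promoter. Measure alcohol, acid, biomass and chemically trapped cinnamaldehyde at intervals.

Two low-activity winners justify trying a graded set of activities, with the best confirmed in fed-batch. If neither wins, the faster enzyme stays and attention moves to the aldehyde-reducing step. The team should spend its first six runs on this comparison.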